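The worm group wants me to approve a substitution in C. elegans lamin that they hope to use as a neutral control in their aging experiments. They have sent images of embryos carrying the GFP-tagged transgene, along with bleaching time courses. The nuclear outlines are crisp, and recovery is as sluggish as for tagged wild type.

Before approving, I need to see it without its lipid anchor. Worm lamin is farnesylated, which could explain both crisp outlines and sluggish recovery even if assembly is impaired. I will request CaaX cysteine-to-serine versions of both transgenes, then measure all four at similar expression in matching cells and compartments. The deciding comparison is unanchored mutant against unanchored wild type, since anchor loss itself alters targeting. Extra mobility or cytoplasmic signal there would disqualify this control. Masking has only slim support, from flies, so this comparison will be my test in worms.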